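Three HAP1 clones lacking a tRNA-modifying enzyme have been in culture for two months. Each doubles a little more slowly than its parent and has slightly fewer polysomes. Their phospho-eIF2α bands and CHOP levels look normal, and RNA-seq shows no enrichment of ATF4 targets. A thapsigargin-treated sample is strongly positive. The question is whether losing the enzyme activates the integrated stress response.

Start with how the signals arise. Phosphorylated eIF2α reduces general initiation but helps ribosomes bypass ATF4's inhibitory upstream open reading frame (uORF). ATF4 then induces transcripts. Under prolonged mild stress, feedback can shrink the phosphorylation and transcript changes below assay noise. Thapsigargin produces changes far above that noise, so it cannot validate a negative result near it. We need a precise measurement of the translation step.

Put a red fluorescent protein behind ATF4's two uORFs. Approximately,

red = a × P × T × U,

where P is promoter output, T is general translation, U is the relative efficiency of passing the uORFs, and a is a constant. GFP driven by a separate copy of that promoter gives

green = b × P × T.

Within one cell, red/green is therefore proportional to U. To cancel the constants and daily instrument drift, define

R = median red/green of the sample / median red/green of same-day, vehicle-treated parental cells.

The procedure follows from these assumptions.

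1. Lines must be comparable, so transduce parent and clones below 50% and sort identically.
2. Small shifts need precision, so measure at least 5,000 single cells per sample by flow cytometry on four days. Replication comes from days, and noisy days require more runs.
3. U must respond to stress, so verify induction with thapsigargin (250 nM overnight).
4. A pathway-driven increase should reverse, so give all lines vehicle or the inhibitor ISRIB (500 nM, 24 hours), titrating both drugs for HAP1. Test the genotype-by-treatment interaction, since parental U can also fall.
5. A knockout-driven increase should be rescued, so compare blue-tagged enzyme with tag alone in blue-positive cells.
6. Cancellation may be imperfect, so examine red and green separately.

Infer activation when R reproducibly exceeds 1 across clones and both interventions move it back. Supporting evidence is still sparse and supplies no cutoff, so seek increased endogenous ATF4 footprints per mRNA where feasible. Attributing slow growth to the pathway requires its own ISRIB experiment.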